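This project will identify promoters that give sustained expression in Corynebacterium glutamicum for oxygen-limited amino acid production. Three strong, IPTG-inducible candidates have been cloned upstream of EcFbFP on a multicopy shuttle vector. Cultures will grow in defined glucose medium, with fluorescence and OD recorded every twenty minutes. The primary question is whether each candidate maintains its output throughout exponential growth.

Reporter validation will precede any ranking. Simply rejecting candidates whose fluorescence/OD falls could discard good promoters. In E. coli in minimal medium, heavily expressed EcFbFP and PpFbFP can decline despite steady promoter activity, partly through degradation and possibly through insufficient flavin. That evidence is limited to one strain over roughly one doubling, so we will test whether it applies to Corynebacterium.

**Constructs.** Each candidate will also drive iLOV, our preferred reporter, and a GFP benchmark in the same vector and host. We will select reporters by their behavior in cells and will not rely on degradation tags as a remedy. All versions will grow in the production medium at 0.01, 0.1, 1 and 10 mM IPTG, aerobically because GFP needs oxygen.

**Signal.** Flavin reporters will be excited at 450 nm and read at 495 nm. We define c as fluorescence/OD minus that of nonexpressing cells. This correction matters because iLOV has only about an eighth of EGFP's brightness.

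**Estimates.** Within each culture's linear range of ln(OD), we will fit the growth rate μ and the slope s of ln(c) against time. Net fluorescence production per biomass is c(μ + s). Slopes near zero will be classed as steady state, those near −μ as no net production, and steeper ones as loss exceeding dilution. Slower growth than the benchmark will flag burden, although normal growth will not clear a reporter.

**Primary decision rule.** We will assign a trend to a promoter only when its GFP construct reproduces it. Disagreement will trigger Western blots of equal biomass from three exponential-phase times. Decreasing protein will point to degradation or reduced synthesis, while unchanged protein with fading fluorescence will point to incomplete flavin loading. Ranking will use only reporters and conditions that agree with GFP.

**Low oxygen.** Aerobic agreement does not establish accuracy without oxygen, so we will check iLOV against transcript levels under production conditions.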